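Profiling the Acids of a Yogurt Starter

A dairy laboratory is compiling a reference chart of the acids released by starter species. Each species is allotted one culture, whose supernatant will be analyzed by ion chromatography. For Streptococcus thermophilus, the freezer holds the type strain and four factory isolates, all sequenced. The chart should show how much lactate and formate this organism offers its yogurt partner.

An acid profile records the working enzymes of the strain that was grown, and a single mutation can erase a product typical of its species. Type strains are not exempt. The Gardnerella vaginalis type strain, ATCC 14018, secretes no detectable formate, probably because a stop codon interrupts its pyruvate formate-lyase gene. UPII 315-A and other Gardnerella do secrete it, providing a potential food for a neighboring anaerobe.

Selection of the dairy strain therefore begins with the products to be charted. Locate the genes for lactate dehydrogenase, pyruvate formate-lyase and its activating enzyme in all five genomes. Compare them with other genomes of the species, reading each coding sequence for premature stops, frameshifts and missing ends. A species-level gene table cannot replace this inspection, because its entry may rest on one isolate.

Next, grow the promising candidates anaerobically in triplicate and assay them by about 48 hours. Net secretion equals the culture concentration minus that of matched sterile medium. Choose an authenticated strain that releases both acids, favoring the type strain only among equals. Label the chart with the strain number, since species-wide yields require several isolates.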